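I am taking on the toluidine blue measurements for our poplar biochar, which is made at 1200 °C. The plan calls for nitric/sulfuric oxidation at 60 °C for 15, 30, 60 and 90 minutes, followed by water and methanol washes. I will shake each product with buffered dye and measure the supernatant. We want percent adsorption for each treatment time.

A band that slides sideways reads lower at its old maximum even when all the dye is still dissolved. That matters for my 60- and 90-minute chars, which can red-shift toluidine blue by around 35 nm. For a Gaussian band 90 nm wide at half height, that would cost about a third of the reading. They can also leave a brown tint after washing, probably from surface breakdown, which raises the reading. The shift may come from binding to shed material, leached ions or a pH change. Subtracting a blank deals with the tint alone.

The 15- and 30-minute treatments are gentle enough for usable readings, though I will record whole spectra throughout. Any tinted or shifted sample goes on hold while I run its char in plain buffer under the same conditions, centrifuge, and check pH. One aliquot gets known dye and another serves as blank. With that blank subtracted, the dosed aliquot and the test supernatant must show the same band positions and shapes as dye in buffer, and the dose must read correctly.

For cleared samples I will calculate 100 × (ci − cf)/ci from initial and blank-corrected final concentrations. Treatment times that fail will get no number.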